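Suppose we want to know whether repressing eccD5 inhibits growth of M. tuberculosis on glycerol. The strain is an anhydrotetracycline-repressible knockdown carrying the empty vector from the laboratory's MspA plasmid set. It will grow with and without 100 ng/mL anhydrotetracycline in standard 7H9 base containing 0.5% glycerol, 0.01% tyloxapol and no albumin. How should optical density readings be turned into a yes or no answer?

Start with what produces a reading. Within the instrument's linear range, blank-corrected optical density is roughly proportional to biomass. After a lag L and before growth levels off, a culture growing at rate μ follows approximately

ln[OD(t)/OD(0)] = μ(t − L).

Call the left side G. Either a longer lag or a slower rate lowers G, so the effect of repression at a given time is

D = G(untreated) − G(treated).

Next, ask whether the medium could make this comparison misleading. It does mislead when the question is rescue by MspA. In an M. tuberculosis eccD5 knockdown expressing that porin, ordinary 7H9 zinc or copper each inhibits growth, while iron does not. On glycerol without albumin, L is extended even before repression, although wild type with MspA grows normally. The shortfall from wild type then includes metal toxicity and reads as incomplete rescue. That experiment calls for leaving out zinc as well as copper.

Here the strain carries the empty vector. There is no MspA and no rescue to quantify, and repression inhibits this strain's glycerol growth with or without the added metals. The sign of D therefore answers the question in standard medium, which gives the following procedure.

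1. Split one starter into replicate treated and untreated cultures at equal density, with identical antibiotics and solvent.
2. Include wild type with and without anhydrotetracycline to check for an effect of the compound itself.
3. Read all cultures on the same schedule, subtracting blanks and diluting dense samples into the linear range.
4. Calculate D at a preselected time within the untreated cultures' growth phase, and repeat with independent starters.
5. Conclude that repression inhibits growth if D is positive beyond replicate variation and exceeds any corresponding difference in wild type.

We will run this comparison in standard 7H9 base.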